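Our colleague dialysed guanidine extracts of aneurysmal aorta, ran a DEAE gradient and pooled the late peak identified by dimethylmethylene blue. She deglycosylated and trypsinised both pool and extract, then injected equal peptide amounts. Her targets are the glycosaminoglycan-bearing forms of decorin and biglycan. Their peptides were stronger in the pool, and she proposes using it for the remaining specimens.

The late peak is a poor choice when measuring total versican or aggrecan G1 in this tissue. Cleaved G1 without chains elutes early, outweighing the roughly threefold proteoglycan enrichment, even as G3 tends to rise and protein totals look flat. Her targets, however, are chain-bearing decorin and biglycan. They have no G1 domain, and they carry exactly what the column selects. Their stronger signals can be read as ordinary enrichment. She should continue with the late pool, keeping fraction boundaries, digestion and loading consistent across specimens.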